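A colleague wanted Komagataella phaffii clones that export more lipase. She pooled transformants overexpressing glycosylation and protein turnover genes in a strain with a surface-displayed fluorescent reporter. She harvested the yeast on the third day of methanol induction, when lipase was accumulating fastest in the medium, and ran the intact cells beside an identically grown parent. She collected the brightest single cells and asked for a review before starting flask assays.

Her sort is sound. Libraries like this can hide their best clones when sampled early, probably because the altered processes limit output only under heavy secretion. In a filamentous fungus, that is a reason to replace young germlings with protoplasts made from mycelium induced for days. Her harvest, however, already coincided with peak secretion, and yeast cells still fit the nozzle at that age. Removing their walls would only reduce survival. She should proceed with the planned flasks, comparing secreted lipase against a marker-matched parent.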